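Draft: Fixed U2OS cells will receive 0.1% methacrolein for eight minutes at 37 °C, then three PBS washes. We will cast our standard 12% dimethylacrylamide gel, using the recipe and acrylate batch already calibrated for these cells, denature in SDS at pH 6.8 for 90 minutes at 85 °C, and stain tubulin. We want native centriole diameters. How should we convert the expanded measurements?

Comments: The conversion relies on a chemical treatment having gone far enough and no further, because benefits can reverse at high doses. Vessels grown on chips, for instance, stop carrying fluid reliably when given too much tumour-conditioned medium, probably through overstimulation. Here, hours of anchoring would hold centrioles to roughly fivefold expansion in an eightfold gel, probably by overfixation, and simple division would understate their width.

That loss requires exposure beyond the 7–10 minute optimum. Your eight minutes falls within it, and with this gel and denaturation, centrioles keep pace with the gel. The ordinary conversion applies.

1. Prepare the cells as drafted.
2. Divide the final gel width by its original width.
3. Measure about 20 end-on centrioles at a consistent position along their length.
4. Divide their diameters by the gel factor.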